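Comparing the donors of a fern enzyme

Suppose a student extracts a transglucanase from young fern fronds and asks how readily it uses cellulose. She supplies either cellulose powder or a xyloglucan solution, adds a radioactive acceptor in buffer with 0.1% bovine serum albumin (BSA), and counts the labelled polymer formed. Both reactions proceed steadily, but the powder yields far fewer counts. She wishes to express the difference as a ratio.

That ratio may understate activity on cellulose, because enzyme probably adheres to the particles and encounters few chains. Steady rates do not exclude this. About 3% BSA can relieve the suppression while scarcely changing activity in solution, although evidence from one enzyme cannot fix the dose for another.

The student should test both donors with 0, 0.1, 0.5, 1, 3, 5 and 10% (w/v) BSA, at one temperature and a constant 20 µl of mix per 20 mg of powder. Stimulation restricted to cellulose implicates the surface, whereas shared stimulation suggests stabilisation.

She should also measure retention at every dose. Enzyme is held on powder overnight, humid and without acceptor, eluted in buffer for about six hours, and assayed on xyloglucan. Dividing by the activity of an identically treated, powder-free control gives recovery, which should rise with BSA if adsorption is responsible.

She then reports the ratio at the lowest dose giving near-maximal cellulose activity, stating that dose and any cellulose pretreatment. Even this value establishes neither intrinsic specificity nor behaviour in the frond.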